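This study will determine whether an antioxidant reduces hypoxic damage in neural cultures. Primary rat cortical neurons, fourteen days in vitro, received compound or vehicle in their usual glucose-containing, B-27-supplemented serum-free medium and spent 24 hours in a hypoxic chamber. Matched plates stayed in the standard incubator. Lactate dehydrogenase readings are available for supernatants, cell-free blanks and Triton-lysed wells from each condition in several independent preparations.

Analyse the plates as collected, calculating percent release as 100 × (sample − blank)/(maximum − blank). Confirm injury above normoxia, then compare compound with vehicle, paired by preparation.

Serum withdrawal can suppress hypoxic injury in proliferating neuroblastoma cells supplied with glucose, apparently by reducing ATP spent on translation. That evidence comes from one line and results elsewhere are mixed, so such lines need a pilot with and without serum. These cultures are nondividing primary neurons, which can be injured in their normal serum-free medium. No serum arm is needed.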